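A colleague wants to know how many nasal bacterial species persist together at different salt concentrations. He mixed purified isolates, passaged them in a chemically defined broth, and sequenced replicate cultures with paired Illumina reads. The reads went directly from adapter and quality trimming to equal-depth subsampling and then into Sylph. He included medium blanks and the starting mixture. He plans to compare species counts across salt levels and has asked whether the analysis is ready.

His analysis can go ahead. Sylph counts of nasal bacteria need special care when they come from human-rich samples that have passed through a host filter. There, very sensitive local Bowtie2 alignment of separate mates can sharply reduce richness, either by taking bacterial reads or by clearing human reads that supported false calls.

These cultures consist of purified isolates in defined broth, and the reads reached Sylph without any host alignment. There is no host material to generate spurious species and no host filter to discard real ones. Producing two differently filtered versions would test a step that his experiment neither contains nor needs.

He should make the ordinary checks, confirming that the isolates are represented in the database, that they are detected in the starting mixture, and that the blanks show no relevant contamination. He can then compare counts across salt levels, using independent cultures as replicates. A single richness value per culture is appropriate, with missing species described as undetected at the chosen sequencing depth.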